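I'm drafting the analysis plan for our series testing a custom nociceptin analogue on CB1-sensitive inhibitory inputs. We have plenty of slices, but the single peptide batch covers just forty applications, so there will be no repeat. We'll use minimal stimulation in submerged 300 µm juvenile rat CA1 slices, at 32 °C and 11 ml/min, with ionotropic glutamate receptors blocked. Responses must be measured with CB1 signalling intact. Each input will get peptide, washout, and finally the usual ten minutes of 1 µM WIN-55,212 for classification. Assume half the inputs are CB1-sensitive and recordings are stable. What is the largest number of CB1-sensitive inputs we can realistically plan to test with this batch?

If I take inputs as they come, forty applications give about twenty CB1-sensitive ones, with a binomial standard deviation of about three. Half the peptide goes on inputs I later classify as insensitive. Since slices are plentiful, I want to identify the sensitive ones before spending any.

Moving WIN to the start won't work. It is lipophilic and washes out of a 300 µm slice poorly over tens of minutes, even with fast perfusion. Reversing it with an antagonist would violate the requirement for intact CB1 signalling.

Depolarisation-induced suppression of inhibition offers a reversible screen. Assuming these are whole-cell recordings from pyramidal cells, a step to 0 mV for a few seconds releases endocannabinoid and suppresses CB1-bearing inputs, which recover in about a minute. It works in juvenile CA1, needs no ionotropic glutamate transmission and uses no peptide. I would need a pipette solution with modest calcium buffering.

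Could the screen contaminate the peptide response? A few brief steps are unlike the sustained activation that produces lasting depression, and five to ten minutes of subsequent baseline covers many recovery time constants. Could random failures mimic suppression? With minimal stimulation they could in one trial, but three or four trials pool a few dozen responses, enough to recognise strong suppression. Missing weakly suppressed inputs costs only slices, although my conclusions will then apply to inputs with clear suppression. Finding forty should take about eighty recordings, or somewhat more with strict selection.

I would therefore give peptide only to inputs showing reproducible suppression and full recovery, keeping the final WIN application as confirmation and using a fresh slice each time. That lets me plan on testing up to forty CB1-sensitive inputs. The remaining risk is that a few fail confirmation, so the analysed number will probably be in the high thirties.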